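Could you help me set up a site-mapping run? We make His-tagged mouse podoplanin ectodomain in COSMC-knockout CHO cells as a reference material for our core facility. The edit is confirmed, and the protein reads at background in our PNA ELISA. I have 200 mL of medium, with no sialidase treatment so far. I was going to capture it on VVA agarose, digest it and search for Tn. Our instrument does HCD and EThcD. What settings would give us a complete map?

The change that matters most is to search for core 1 alongside Tn. Your cells have lost a chaperone, but they still carry the gene for the synthase, C1GALT1. They may make a little Gal-GalNAc that the spectrometer can see even with PNA at background. Your planned search would miss it and make the reference look more uniform than it is.

1. Capture the protein by its His tag. VVA selects for Tn and could leave core 1 behind. If you need a lectin, Jacalin binds both.
2. In your very first search, make HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on serine and threonine. Let them share a peptide, and raise the modification limit until every site in podoplanin's crowded stretches can be filled.
3. Since you have not used sialidase, inspect the HCD scans for m/z 274.092 and 292.103. If either appears, include sialylated forms at +291.0954 Da per NeuAc.
4. Test each core 1 hit for the m/z 366.140 oxonium ion and a precursor 162.0528 Da heavier, per galactose, than the all-Tn version.
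5. Use EThcD to place the sugars. Mass alone cannot tell core 1 with a nearby Tn from a single galactosylated core 3. Label anything you cannot resolve as ambiguous.
6. Look through the remaining spectra for unexplained hexose steps, and do the same with an intact mass if you can get one. Quote proportions as estimates, because ionization varies with the glycoform.

Expect mostly Tn, and possibly no core 1 at all. The evidence is limited and other groups' experience is mixed, so let these checks decide for your CHO line. If the facility needs a reference free of core 1, move production to a C1GALT1 knockout and verify that batch too.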